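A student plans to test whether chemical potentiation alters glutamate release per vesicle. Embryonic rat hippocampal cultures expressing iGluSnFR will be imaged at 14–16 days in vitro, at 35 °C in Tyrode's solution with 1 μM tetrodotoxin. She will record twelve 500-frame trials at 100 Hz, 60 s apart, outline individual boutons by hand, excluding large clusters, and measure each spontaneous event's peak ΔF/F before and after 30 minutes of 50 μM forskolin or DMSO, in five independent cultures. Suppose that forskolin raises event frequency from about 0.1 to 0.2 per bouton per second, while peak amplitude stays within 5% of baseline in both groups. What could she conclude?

Let's follow the glutamate from vesicle to number. A vesicle empties into the cleft, most of its contents diffuse away or meet transporters, and a small share binds iGluSnFR. We therefore see a relative measure of release, useful if that share stays constant. The flash lasts tens of milliseconds, so 100 Hz samples it reasonably well, with similar peak losses before and after treatment.

Could a flash contain several vesicles? Tetrodotoxin removes spike-driven synchrony. At 0.2 events per second and a rough 50 ms overlap window, about 1% of events would overlap, compared with 0.5% at baseline. Even three boutons inside one outline would give only about 3%. To conceal a 20% fall in content, doublets would have to become roughly a quarter of events, which is implausible here.

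Next, binding becomes light. Sensor near the fusion site may briefly approach saturation, but extra glutamate would still reach unoccupied sensor farther out within our outline. That could compress a change, but is unlikely to erase a substantial one. Finally, detection leaves the dimmest flashes behind. If the threshold cut deeply into the distribution, larger events could masquerade as more events. Doubling the count that way would require missing at least half at baseline, and should also shift the upper tail, which we can check in the same recordings.

She could conclude that forskolin roughly doubles spontaneous release frequency without detectably changing glutamate released per vesicle, provided the DMSO frequency stays steady. The 5% bound applies to fluorescence, so small changes in content remain possible, and evoked release is untested.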